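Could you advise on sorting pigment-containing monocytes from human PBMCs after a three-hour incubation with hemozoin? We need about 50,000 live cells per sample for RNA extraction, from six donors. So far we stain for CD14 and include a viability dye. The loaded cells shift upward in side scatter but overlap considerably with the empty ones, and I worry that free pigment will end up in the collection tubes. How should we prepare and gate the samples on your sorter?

I would sort on depolarized side scatter. Hemozoin is birefringent, so it separates loaded from empty monocytes much better than ordinary side scatter does. This needs a second 488 nm scatter detector with a polarizer crossed to the laser's polarization, so check that it can be fitted before booking.

Start with about 5 million PBMCs per sample, incubated in low-binding tubes. Wash two or three times at 150 to 200 × g to leave fine pigment behind, stain cold, and filter through 35 to 40 µm mesh in PBS with 2% serum and 2 mM EDTA.

Gate on cell-sized events, singlets, live cells and CD14, then set the depolarized gate using each donor's unexposed cells. Run pigment alone to locate free crystals, and keep the threshold low enough for the sorter to see and reject them. Use a 100 µm nozzle, purity mode and a dilute sample. Collect into cold medium, pellet and lyse promptly, then spin out pigment before loading the RNA column.

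Without polarization optics, sort the highest and lowest side scatter fractions and discard the overlap, or enrich loaded cells on a magnetic column, since hemozoin is paramagnetic. Either way, pilot one donor and check a cytospin under polarized light. Sort unexposed monocytes too, because empty neighbors are still exposed bystanders.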